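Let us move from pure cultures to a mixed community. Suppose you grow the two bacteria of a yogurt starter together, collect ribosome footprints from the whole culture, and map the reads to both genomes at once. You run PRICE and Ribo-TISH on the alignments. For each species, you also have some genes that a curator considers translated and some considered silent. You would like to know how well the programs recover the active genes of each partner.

Many of you would look for predictions with the right stop codon. Picture a gene 900 bases long, and draw an in-frame prediction over its last 60 bases. The stop is right, yet fourteen fifteenths of the gene is missing. Both of these programs were developed on eukaryotes, and both often make calls like that in bacteria. Putting two species in one flask does nothing to prevent it.

So we ask two questions of each pair on the same strand. Does the prediction cover at least 70% of the gene? Does the gene cover at least 70% of the prediction? One prediction must satisfy both, and you may not add fragments together. Take the coding coordinates for one species at a time and type:

`bedtools intersect -u -s -f 0.7 -r -a active.bed -b predicted.bed | wc -l`

Divide by that species' number of translated genes, and you have your main sensitivity.

Now change 0.7 to 0.01, then to 0.9, and show me all three answers. A program that gets lengths right gives similar numbers. One that produces scraps may look an order of magnitude better at the loosest setting. When you see such a gap, pull up the genes that passed only there, and check whether the calls sit inside them or spill over from next door.

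Does the stop still have a job? Yes, it checks frame, so add it to the overlap test whenever frame matters.

Next, put the silent genes through the same test. The fraction with no match is your specificity, which catches a program that calls everything. Predictions outside the curated genes get no verdict.

Finally, remember that 70% is an agreed convenience, and you must measure the gap in your own community. To prove an exact start, or a real ORF within another, you need further evidence, such as a map of initiating ribosomes.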